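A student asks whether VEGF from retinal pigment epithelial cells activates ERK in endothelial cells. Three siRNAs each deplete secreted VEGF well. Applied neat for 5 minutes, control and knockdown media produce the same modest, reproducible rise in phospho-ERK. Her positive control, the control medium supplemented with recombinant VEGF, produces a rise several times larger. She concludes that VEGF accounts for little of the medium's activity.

**1. When can a good knockdown look ineffective in this assay, and does that apply here?**

It can do so when the medium is potent enough for leftover ligand and redundant factors to saturate the response. Here, extra VEGF raises the signal severalfold, so neither the VEGF response nor the detection system is at its limit. Her reading is reasonable.

**2. Should she dilute the media for her remaining replicates?**

No. Dilution helps by bringing a response down from its plateau, and hers is already well below that. She should keep the culture conditions constant, confirm depletion by ELISA, replace the starvation medium entirely with warmed neat medium, and lyse at 5 minutes as before.

**3. How should she confirm and word her conclusion?**

She can test a VEGF neutralising antibody and a VEGFR2 inhibitor, checking that each blocks recombinant VEGF. If neither reduces the response to control medium, she can report that VEGF contributes little to acute ERK activation by this undiluted medium. Its role in the eye remains a separate question.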